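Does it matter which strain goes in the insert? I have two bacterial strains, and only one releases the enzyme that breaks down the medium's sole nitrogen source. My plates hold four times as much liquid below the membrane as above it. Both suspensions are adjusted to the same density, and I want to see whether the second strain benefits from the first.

Yes. Put producers below. Matching densities does not match cell numbers: the non-producer share here equals their volume divided by the combined volume. That is one fifth with producers below and four fifths when reversed. Non-producers consume nutrients without paying for enzyme, and in Bacillus on protein, four fifths can prevent detectable growth on both sides.

Experience across labs is mixed, since other organisms' mixtures can draw level with or overtake pure producers. Test several ratios and substrate levels without changing placement, and wait for each growth curve to flatten.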